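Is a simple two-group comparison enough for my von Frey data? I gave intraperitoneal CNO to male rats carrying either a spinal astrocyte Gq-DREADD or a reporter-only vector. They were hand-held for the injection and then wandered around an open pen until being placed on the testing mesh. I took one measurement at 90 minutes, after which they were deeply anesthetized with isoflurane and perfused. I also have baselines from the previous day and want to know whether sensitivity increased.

Yes, it is. Anesthesia can prevent this kind of hypersensitivity when it covers the first minutes after CNO, apparently by removing the touch and movement input that makes nociceptive synapses strengthen. Your rats spent those minutes walking around, and the isoflurane came after the measurement, so it cannot have affected your thresholds.

Subtract each rat's baseline from its 90-minute value and compare the changes between vectors, using Welch's t-test if the distributions are reasonable. Report the difference with its confidence interval. A larger fall in the DREADD group indicates increased sensitivity.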